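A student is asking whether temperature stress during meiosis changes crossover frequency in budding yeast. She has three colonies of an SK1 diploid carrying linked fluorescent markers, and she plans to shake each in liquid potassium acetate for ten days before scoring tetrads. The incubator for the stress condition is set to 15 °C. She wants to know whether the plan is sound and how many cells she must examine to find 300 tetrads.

Start from how a scorable tetrad arises. A cell must form an ascus, with probability s, and that ascus must hold four spores, with probability q. Examining N cells therefore gives about N × s × q tetrads, so she needs N = 300/(s × q).

The culture method matters if it drives s toward zero. That can happen near a strain's upper temperature limit. SK1 at 37 °C barely sporulates in shaken acetate, although it does well on acetate agar. Her incubator, however, is at 15 °C, where the two methods give comparable yields. She should use the flasks as planned, with liquid controls as well.

After ten days, she should count at least 200 cells twice per culture. Dividing asci by the sum of asci and unsporulated cells gives s, and dividing four-spored asci by all asci gives q. Both need measuring, because incomplete asci can become commoner away from the optimal temperature. If their product were 0.25, she would examine about 1,200 cells. Each marker should segregate 2:2 in the tetrads she scores, since lost fluorescence can resemble a crossover.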